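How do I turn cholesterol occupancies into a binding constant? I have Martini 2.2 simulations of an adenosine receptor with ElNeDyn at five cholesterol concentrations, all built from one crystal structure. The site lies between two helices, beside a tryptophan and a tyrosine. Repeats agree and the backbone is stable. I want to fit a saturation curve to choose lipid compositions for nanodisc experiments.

Before fitting, check those aromatics. Either could turn from core to lipid unnoticed by backbone measures, leaving you a reproducible constant for a misshapen site. Evidence outside monoamine transporters is thin, so plot each ring-to-core distance against its value in the bead-mapped crystal structure. Where a ring stays out but experimental structures and atomistic runs hold it in, compare occupancy in native and flipped frames. If they differ, or native frames are scarce, rerun every concentration with it restrained inward throughout production. Then fit p = c/(K + c), where c is cholesterol mole fraction and K is the apparent dissociation constant.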